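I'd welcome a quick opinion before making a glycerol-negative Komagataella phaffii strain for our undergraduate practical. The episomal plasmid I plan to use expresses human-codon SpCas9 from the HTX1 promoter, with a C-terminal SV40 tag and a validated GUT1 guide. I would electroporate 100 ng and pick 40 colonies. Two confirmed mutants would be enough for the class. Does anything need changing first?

Your plasmid is fine as it stands. The time to worry about an SV40 nuclear localization signal in this yeast is when it is carried over onto human-codon or E. coli-codon MAD7. Those constructs disrupt GUT1 far less often than versions bearing the signal from the yeast's Set7 protein. Your nuclease is human-codon SpCas9 driven by HTX1, which edits efficiently with SV40, so retagging would spend time on a problem you don't have.

Electroporate your 100 ng as circular DNA and select transformants as usual. Grow the 40 picks in rich medium and stamp them onto buffered minimal plates with 1% glycerol, with the parent strain alongside for comparison. Read the plates after two days at 28 °C, taking weak growth as the sign of disruption. With a validated guide, that many colonies should comfortably cover your needs.

Sequence the target in several weak growers and freeze two with frameshifts for the class. Go ahead with the Cas9 plasmid unchanged.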